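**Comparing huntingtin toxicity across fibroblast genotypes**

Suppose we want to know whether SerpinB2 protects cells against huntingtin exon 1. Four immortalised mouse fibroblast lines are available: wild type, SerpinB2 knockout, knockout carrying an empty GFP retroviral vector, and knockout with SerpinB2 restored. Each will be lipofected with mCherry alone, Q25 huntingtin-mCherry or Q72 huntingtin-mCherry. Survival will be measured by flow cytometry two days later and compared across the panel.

Give every line an additional set of wells containing transfection reagent without DNA, and use these as its baseline:

Relative viability = viability with a construct ÷ viability of the same line with reagent alone.

Apply this formula to mCherry and Q25 as well as Q72. Use 200 ng of plasmid per well in 6-well plates, and measure dye exclusion at 48 hours in pooled floating and attached cells. Score the whole population, since the baseline wells have no tag to gate on.

The customary denominators fail because they kill some of these lines. Normal huntingtin harms the knockout about as much as expanded huntingtin does, whereas wild-type cells tolerate both. A Q72/Q25 ratio therefore lies near one in both genotypes, although only one is dying. The mCherry plasmid spares the untransduced knockout, but is toxic once that line carries the empty GFP vector, and cells with SerpinB2 restored tolerate it. Dividing by mCherry erases both the shared toxicity and its rescue.

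Compare the four lines on their reagent-normalised values first, and print the control values beside any ratio between constructs.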